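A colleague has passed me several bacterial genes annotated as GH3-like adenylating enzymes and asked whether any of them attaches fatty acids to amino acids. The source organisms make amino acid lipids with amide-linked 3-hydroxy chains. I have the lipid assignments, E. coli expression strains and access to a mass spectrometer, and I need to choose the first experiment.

There are two ways I could wrongly reject a good enzyme. One is trusting living E. coli, where it might produce nothing detectable. My first screen will therefore use crude lysates plus ATP, magnesium, the amino acid and detergent-dispersed free fatty acid, with empty-vector lysate for comparison. The other is offering only the 3-hydroxy acid, which can give much less signal than its place in the mature lipid suggests. Every candidate will also get a separate palmitate reaction. Evidence across this family is thin, so I will compare both acids before assuming any preference.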